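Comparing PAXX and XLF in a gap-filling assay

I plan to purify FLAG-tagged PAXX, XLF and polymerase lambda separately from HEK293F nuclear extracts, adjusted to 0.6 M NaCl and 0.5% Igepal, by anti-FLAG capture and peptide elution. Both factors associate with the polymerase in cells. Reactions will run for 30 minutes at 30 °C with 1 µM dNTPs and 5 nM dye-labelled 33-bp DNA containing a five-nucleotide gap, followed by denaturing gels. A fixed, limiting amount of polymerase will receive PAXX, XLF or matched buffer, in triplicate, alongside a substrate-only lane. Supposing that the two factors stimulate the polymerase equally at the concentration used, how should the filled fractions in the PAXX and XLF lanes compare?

Let's start with what can fill the gap in each tube. We have the polymerase we add deliberately, plus any that arrives with PAXX or XLF. Both factors associate with polymerase lambda in cells, so one preparation could bring along more than the other and look like the better stimulator. Our substrate-only lane would not reveal that.

How much would it take? The passenger would have to supply an appreciable fraction of the activity we add, and keeping the polymerase limiting makes us more sensitive to it. But we are capturing tagged factors that should greatly outnumber the scarce endogenous polymerase. Their association also depends substantially on assembly with Ku and DNA, and 0.6 M NaCl with detergent should disrupt much of that. Washing under the same conditions and eluting with peptide gives us further selectivity. Traces could survive, but enough to distort the comparison is unlikely. A lane of each factor without added polymerase would confirm this cheaply.

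We might also ask whether nucleotides run out and flatten the response. Filling five positions in 5 nM DNA consumes only 25 nM nucleotide, far below the 1 µM supplied. With limiting polymerase, we should have room to see stimulation before the substrate is exhausted.

So, given equal stimulation, we expect the PAXX and XLF lanes to show about the same filled fraction, measured as fully filled product over total lane signal. Both should exceed the polymerase-plus-buffer lane, and the substrate-only lane should show no extension.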